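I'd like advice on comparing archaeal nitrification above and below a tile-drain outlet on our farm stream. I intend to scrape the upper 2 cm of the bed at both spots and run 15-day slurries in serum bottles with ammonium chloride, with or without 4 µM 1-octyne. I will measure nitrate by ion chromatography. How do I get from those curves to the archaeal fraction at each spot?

The customary calculation treats everything made under octyne as archaeal, and in your material that gives too high a fraction. Bacterial ammonia oxidizers continue to grow in shallow stream slurries at 4 µM, and redosing does not prevent it. A difference between your spots could simply be a difference in how well the inhibitor works.

At both spots, add an ammonium treatment with 6 µM acetylene and a control without ammonium. Read nitrite from your chromatograms too, and add it to nitrate for the rates. Most importantly, extract DNA on days 0 and 15 and run qPCR for bacterial and archaeal amoA.

Then judge each spot by its bacterial copies. If they stay flat with and without octyne, extend the incubation. If they rise only without it, the customary calculation is reasonable. If they rise under octyne as nitrate accumulates, call that rate "octyne-resistant nitrification". Compare archaeal fractions only if octyne stops the bacteria at both spots, and otherwise compare the resistant rates under that name.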